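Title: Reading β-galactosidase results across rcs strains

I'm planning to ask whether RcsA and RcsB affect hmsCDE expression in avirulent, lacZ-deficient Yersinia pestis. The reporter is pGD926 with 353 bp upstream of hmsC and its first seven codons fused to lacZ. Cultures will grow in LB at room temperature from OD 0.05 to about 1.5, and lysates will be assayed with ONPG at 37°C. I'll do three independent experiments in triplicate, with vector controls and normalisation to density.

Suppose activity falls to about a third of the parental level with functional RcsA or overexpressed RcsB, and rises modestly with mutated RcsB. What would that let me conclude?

You could conclude that RcsA and RcsB negatively regulate expression from the hmsC upstream region under these growth conditions, provided the differences hold across the three independent experiments.

The results fit together. Supplying functional RcsA or extra RcsB lowers expression about threefold, while mutating RcsB, assuming the mutation inactivates it, relieves some existing repression. A modest rise makes sense because Y. pestis normally carries a nonfunctional rcsA, so the parent has only the repression that RcsB can achieve without that partner.

Differences in growth could affect a reporter reading, but you harvest at the same density and normalise to it, leaving little room for cell number to explain a threefold change. Vector controls account for carrying the plasmids, and the lacZ-deficient background ties the activity to your fusion. Running the ONPG reaction at 37°C does not introduce temperature regulation, because the lysates simply report enzyme already made at room temperature.

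The fusion includes the hmsC promoter, leader and translation start, so “expression” is the appropriate word. Transcriptional repression is the natural explanation for these DNA-binding regulators, although direct binding would be a separate claim requiring a binding assay or a mutated binding site. Report each strain relative to its matched control, with the three experiments as your replicates, as evidence that Rcs represses hmsCDE expression.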